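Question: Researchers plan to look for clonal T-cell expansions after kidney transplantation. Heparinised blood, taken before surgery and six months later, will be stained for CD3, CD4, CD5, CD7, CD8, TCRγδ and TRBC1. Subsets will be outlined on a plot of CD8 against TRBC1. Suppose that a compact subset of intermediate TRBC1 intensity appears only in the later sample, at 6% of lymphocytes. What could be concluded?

Model answer: The subset is defined by a middling response to a reagent that detects one of two mutually exclusive products. Evidence of clonality requires showing that cells share the same product. Sharing an intensity is a weaker observation, and is guaranteed whenever intensity was the basis for selection.

In this design, TRBC1 supplies the outline and TRBC2 goes unmeasured. Such staining commonly generates spurious dim subsets, including in people without T-cell malignancy. Since the mechanism is unknown, a clean baseline does not show that a later subset is real. The researchers could wrongly attribute a clonal expansion to transplantation.

The only justified conclusion is that a TRBC1-dim subset makes up 6% of lymphocytes and is indeterminate for clonality. Even "T-cell clone of uncertain significance" overstates it, because that term requires demonstrated restriction. The researchers should stain TRBC1 and TRBC2 together, exclude γδ cells, and regate using markers such as CD5 and CD7. With at least 200 gated events, over 85% of one isoform would indicate restriction. Failing that, they need Vβ analysis or TCR gene rearrangement testing before claiming a clone.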